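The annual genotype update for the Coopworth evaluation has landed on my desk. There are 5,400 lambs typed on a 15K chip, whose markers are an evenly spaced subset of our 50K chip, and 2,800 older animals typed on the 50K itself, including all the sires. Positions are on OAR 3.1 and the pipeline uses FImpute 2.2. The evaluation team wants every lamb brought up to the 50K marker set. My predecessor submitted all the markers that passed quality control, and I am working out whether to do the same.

FImpute on this assembly makes me think of chromosome 10, where 70–74 Mb may have to be removed before the chromosome will run. But that problem belongs to imputation up to whole-genome sequence. It comes from an unusual pile-up of sequence variants with too few array markers to resolve their haplotypes, which can crash the program or quietly spoil the local genotypes.

My reference is a 50K chip. It contains no sequence-level pile-up, and the evenly spaced subset leaves only two or three markers to infer between typed neighbours on average. I have no reason to screen for variant density or cut out any interval, so the usual procedure stands.

First, I will apply our normal call-rate and allele-frequency filters and remove duplicate samples and markers without a map position.

Second, I will make sure that both chips use the same marker names, positions and allele coding, since a mismatch would corrupt the haplotype matching.

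Third, I will check each lamb against its recorded sire for opposing homozygotes, and correct or blank any parentage that fails.

Fourth, I will build the genotype, pedigree and map files with every surviving marker, including those on chromosome 10, and run all 26 autosomes with the older animals as the reference.

Fifth, I will take some of the youngest 50K animals out of the reference, hide everything except their 15K markers, and impute them. Comparing the hidden calls with the imputed ones will give me the routine accuracy figure, and young animals are the best stand-ins for this year's lambs.

Last, I will read the logs, confirm that the numbers of animals and markers in the output match what went in, and send the file to the evaluation team. My predecessor's choice was right for this job, and I am keeping it.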